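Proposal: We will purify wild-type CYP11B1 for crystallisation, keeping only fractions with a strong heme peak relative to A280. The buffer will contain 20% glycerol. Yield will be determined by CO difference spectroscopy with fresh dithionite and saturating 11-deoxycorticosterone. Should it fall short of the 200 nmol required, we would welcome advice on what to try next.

Review: Poor heme incorporation is the obvious suspect, but your choice of fractions already guards against it.

I would look at how yield is defined, since the protein must pass through a reaction before it registers. Any such hurdle makes a tally too small. Bacteria that escape an engineered dependence on a cell-wall ingredient, for instance, are undercounted on ordinary agar, probably because many burst before making colonies.

Here the hurdle is reduction. Dithionite converts only part of CYP11B1 to the CO-binding ferrous form, and saturating substrate doesn't cure this. You might scale up expression to replace enzyme that you already have.

Please make remeasurement your first fallback, using two aliquots of about 1 µM. In one, substitute 5 mM Cymal-5 for substrate before adding dithionite and CO, and verify in absolute spectra that the 392 nm peak is fully replaced by one near 448 nm. Leave the other ferric, shift it completely with 400 µM steroid, and apply ε393 = 96 mM⁻¹ cm⁻¹. Grow more cells only if these measurements confirm the shortage.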